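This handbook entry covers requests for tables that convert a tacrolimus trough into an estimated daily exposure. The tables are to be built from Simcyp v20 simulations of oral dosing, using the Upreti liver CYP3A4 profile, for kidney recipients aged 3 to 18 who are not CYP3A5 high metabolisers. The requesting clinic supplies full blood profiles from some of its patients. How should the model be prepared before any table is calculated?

1. Copy the liver CYP3A4 ontogeny parameters into the intestine. Everything else depends on this, because selecting Upreti alone holds the gut at the adult level and overpredicts AUC about twofold, especially in younger patients. Using the curve in both organs removes most of that bias.
2. Run a second copy with the gut flat and the liver untouched. Changing one organ at a time shows what the gut setting contributes.
3. Compare AUC, peak and trough from both runs with the clinic's profiles across age. Findings vary from lab to lab, so the adjustment needs a local check.
4. Examine troughs separately from AUC. After the adjustment, expect troughs about a fifth too low and peaks about 40% too high. A model with the right AUC and a low trough overstates the exposure that goes with a measured trough.
5. Calculate the table with the gut setting that step 3 supports, and print both ontogeny choices and the local trough bias beside it, so that users can interpret the figures.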